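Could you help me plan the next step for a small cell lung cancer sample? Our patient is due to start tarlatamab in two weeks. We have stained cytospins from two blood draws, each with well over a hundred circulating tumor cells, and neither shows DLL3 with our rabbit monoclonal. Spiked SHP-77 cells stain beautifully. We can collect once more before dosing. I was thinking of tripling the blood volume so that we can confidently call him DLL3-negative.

Spend that draw on different measurements, and look up your monoclonal's epitope first. If it shares tarlatamab's extracellular site, your main limits are detection sensitivity and unsampled tumor sites. If it lies in the cytoplasmic tail, a splice change could erase your signal while leaving the drug able to bind. Tripling the cells would not expose that, and SHP-77 cannot show how his tumor splices DLL3.

For a tail antibody, I would deplete blood cells and split the product. Stain one portion for the extracellular domain without permeabilizing, having validated that antibody with your fixative. Extract RNA from the other, then amplify and sequence the tail-encoding region in parallel with SHP-77. An overall expression value cannot identify the isoform.

Read the results together. Positive surfaces and an altered tail favor a false negative, while two blank stains and little transcript favor low expression. This plan rests on mechanism and very limited patient evidence.

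Meanwhile, tell the clinic "cytoplasmic epitope not detected, tarlatamab binding undetermined", and advise against canceling treatment on these cytospins alone.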